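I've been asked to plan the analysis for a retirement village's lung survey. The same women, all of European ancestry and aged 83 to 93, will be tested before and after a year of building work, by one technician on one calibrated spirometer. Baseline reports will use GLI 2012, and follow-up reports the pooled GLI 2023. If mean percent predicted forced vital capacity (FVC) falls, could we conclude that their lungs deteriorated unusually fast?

People will ask about equipment differences, but the instrument and operator stay the same.

What catches my attention is that the second yardstick is fitted to a mixture, and I'm using its far end. An estimate follows whichever part of its source is best represented, so that part needs to stay constant. I remember that plasma dried on glass-fibre strips yields more protein beside the red cells, for unknown reasons, so moving the cut changes the answer for identical blood.

Here, moving along the age axis changes the sample. Europeans, with the largest predicted volumes, dominate the oldest data and probably hold the curve up. A bigger denominator would make unchanged lungs look worse, and the builders might get the blame.

I can't assume that pooling lands between the groups. GLI 2023 was refitted with one weight per group and sex across all ages, and at average height its FVC exceeds even the 2012 European prediction after about 78 in women and 91 in men. I should expect a fall from the switch alone. I'll convert each baseline as old percent predicted × old prediction / new prediction. Because GLI 2023 also expects slower decline, I'll repeat both visits under GLI 2012 Other, which keeps the earlier age trajectory, and report both if they disagree.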